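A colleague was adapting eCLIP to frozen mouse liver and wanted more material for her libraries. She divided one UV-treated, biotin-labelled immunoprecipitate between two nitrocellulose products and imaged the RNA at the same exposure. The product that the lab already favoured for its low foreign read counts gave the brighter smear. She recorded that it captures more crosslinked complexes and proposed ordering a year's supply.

The extra brightness could be non-crosslinked RNA, which even a low-contamination membrane can retain. Depending on the product, this makes up roughly a tenth of the signal, or occasionally twice that or more.

She should repeat both transfers with an equal no-UV sample alongside, measure the excision area without saturation, subtract local background, and compare UV/no-UV ratios. A ratio under about five is an informal reason to investigate. Enrichment over input usually survives such background, but evidence is limited, so before rejecting either product she should check whether their libraries agree as well as replicates do.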